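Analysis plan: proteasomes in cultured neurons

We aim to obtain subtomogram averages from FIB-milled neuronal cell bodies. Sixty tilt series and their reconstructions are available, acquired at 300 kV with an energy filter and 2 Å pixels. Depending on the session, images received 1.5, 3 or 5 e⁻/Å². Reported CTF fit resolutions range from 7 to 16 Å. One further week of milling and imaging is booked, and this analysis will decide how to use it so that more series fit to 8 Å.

The main variable will be local lamella thickness. Simply adopting the highest exposure is unlikely to work, because from about 1 to 9 e⁻/Å², dose improves the confidence score of untilted lamella images while leaving their fitted resolution much the same. A plausible explanation is that the top and bottom of a thick slab lie at different defocus values, so their outer Thon rings cancel.

1. We will select from each series the image at zero tilt relative to the lamella plane, allowing for the milling angle. All will be fitted with identical CTFFIND4 settings, with score and fitted resolution stored as separate outcomes.

2. We will measure the distance between the lamella surfaces in each tomogram, since the nominal milling setting does not capture local variation.

3. We will plot fitted resolution against that thickness, marking each point by dose. Doses will be compared only at matched thickness, and a higher score will never count as finer resolution.

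4. We will read off the thickness at which fits typically reach 8 Å, then mill to it or select areas already that thin. If the plot is inconclusive, we will begin with a ceiling of 180 nm. This is a practical starting value for averaging and is not an established CTF threshold.

5. We will choose the tilt increment for alignment and averaging. Over ±60°, 3° steps give 120/3 + 1 = 41 images, each receiving about 3 e⁻/Å² from a total of 120–130 e⁻/Å². Finer steps tend to help patch tracking, whereas per-particle tilt refinement appears to benefit from stronger images, making 3° a reasonable compromise.

6. We will measure the first new tomograms to verify both that they are thinner and that their fits extend further.

The thickness relationship is correlational and rests on narrow evidence, so the expected gain in neurons will come from our own plot. We will not assume that dose is equally unimportant at high tilts.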